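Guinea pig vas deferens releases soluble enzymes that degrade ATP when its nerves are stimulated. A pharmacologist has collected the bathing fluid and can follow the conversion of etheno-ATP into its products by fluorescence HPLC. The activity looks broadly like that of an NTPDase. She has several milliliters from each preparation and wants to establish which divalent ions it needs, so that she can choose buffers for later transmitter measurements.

Each peak reflects a balance between formation and removal. At low substrate concentrations, let k₁ describe ATP becoming ADP, k₂ describe ADP becoming AMP, and k₃ describe ATP becoming AMP directly. Then:

- ATP disappears at the rate (k₁ + k₃)[ATP].
- ADP changes at the rate k₁[ATP] − k₂[ADP].
- AMP forms at the rate k₂[ADP] + k₃[ATP].

Extra ADP can therefore mean faster production, slower removal or both, and AMP can appear even when k₂ is zero. Supplying ADP alone eliminates the ATP terms and exposes k₂. The essential move is thus to test each substrate separately under every ionic condition.

Knowing that NTPDases use either calcium or magnesium cannot replace this. In the mixture released by bladder lamina propria, where NTPDase1 is prominent, chelating calcium while retaining magnesium speeds the first step and blocks the second, so ADP collects. That evidence is limited and other groups' findings are mixed, so check the vas deferens as follows.

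1. Collect in normal buffer and remove the tissue before altering ions, so that release is unaffected.
2. Concentrate about 3 ml to 80 µl on a 10 kDa filter, wash twice with test buffer, and bring to 200 µl. Treat controls identically, since spins may cost activity.
3. Compare 1.8 mM Ca²⁺ plus 1.2 mM Mg²⁺, calcium alone, magnesium with 5 mM EGTA, and EGTA without either ion. Use EGTA plus 5 mM EDTA as the negative control.
4. Start separate reactions with 2 µM etheno-ATP and etheno-ADP at 37°C, alongside enzyme-free substrate.
5. Quench samples in cold pH 4 buffer every two minutes for ten minutes, then at longer intervals up to an hour.
6. Calculate 100 × each species / total etheno-purines, and compare whole curves with matched controls.

Judge any ADP buildup against both ATP loss and the ADP-only curve. If only ATP yields AMP, probe the direct route with an ENPP inhibitor. Because EGTA also binds trace metals, try calcium add-back and calcium omission without EGTA before attributing an effect to calcium.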